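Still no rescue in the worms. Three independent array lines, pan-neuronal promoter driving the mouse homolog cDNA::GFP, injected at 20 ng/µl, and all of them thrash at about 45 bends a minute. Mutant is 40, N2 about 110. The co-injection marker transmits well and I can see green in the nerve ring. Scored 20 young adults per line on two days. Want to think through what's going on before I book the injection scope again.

At 45 against 40, I have essentially no rescue, and three matching lines make scoring more animals pointless. What I'm missing is a positive control, so I can't yet blame the mouse protein.

My first suspect is the fusion, since green in the nerve ring shows expression but the GFP could still block function. Untagged cDNA followed by SL2::GFP would fix that. Next is tissue, because a thrashing defect could come from muscle, which the native promoter should cover. The mouse protein may also need a different dose or simply not substitute. Finally, the defect could come from a background mutation.

Before booking, I'll check expression in CeNGEN and WormBase, confirm the allele is recessive, and thrash a second allele if available. Crossing an existing array into N2 will show whether it slows worms itself.

Then I'll inject three constructs in one session: the worm genomic locus with 2 to 3 kb upstream, pan-neuronal worm cDNA, and pan-neuronal untagged mouse cDNA. I'll use 20 ng/µl and score three lines each, blind, against array-negative siblings.

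If only the genomic construct rescues, I'll suspect tissue or isoform. If worm cDNA works but mouse doesn't, I'll try codon optimization with synthetic introns at 5 and 50 ng/µl. If nothing rescues, it's time to outcross and try a fosmid.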